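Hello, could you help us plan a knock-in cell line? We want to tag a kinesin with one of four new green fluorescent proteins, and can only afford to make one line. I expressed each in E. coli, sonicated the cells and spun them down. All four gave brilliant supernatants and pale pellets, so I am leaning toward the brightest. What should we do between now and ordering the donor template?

Hold the order until you have retested solubility. Your result shows only that sonication extracts these proteins. Aggregates can be brilliant too, and sonic disruption can leave them suspended, so your favorite could still clump on the kinesin.

First, grow matched replicates alongside mEGFP and empty vector. Gently suspend each pellet in B-PER at 4 mL per gram wet weight and rock for 15 minutes at room temperature, without sonicating. Keep some lysate and centrifuge the remainder above 20,000 × g for 10 minutes. Bring the pellet to the supernatant's volume with B-PER.

Next, compare candidates by supernatant fluorescence divided by supernatant plus pellet fluorescence, using blank-corrected, linear readings. The sum should approximate the lysate, and mEGFP should extract well. Inspect both fractions by SDS-PAGE too.

Support for this approach is informal and varies between labs, so verify it by sonicating half of a few cultures for comparison.

Finally, take the best extractors through size-exclusion chromatography, the organized smooth endoplasmic reticulum assay and transient kinesin fusions. Order the brightest one that passes.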